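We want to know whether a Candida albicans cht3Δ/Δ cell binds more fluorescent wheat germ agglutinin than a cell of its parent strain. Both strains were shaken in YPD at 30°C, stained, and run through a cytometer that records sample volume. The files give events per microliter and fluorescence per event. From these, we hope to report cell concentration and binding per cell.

Begin with what the instrument detects, which is a particle. If N cells are distributed among P particles, the mean number of cells per particle is m = N/P. The event count is therefore N/m. If each cell contributes fluorescence f, the mean event has a signal of roughly m × f.

A comparison of events thus reflects a comparison of cells only when the strains have similar m. In YPD broth they do not, because cells lacking Cht3 remain connected at their septa at both 30°C and 37°C. If the mutant's m were triple the parent's, it would look three times as bright with no change in binding.

Fixing m afterward is unreliable. Clusters persist into stationary phase, sonication may leave septa intact, and gating away clusters may retain unrepresentative cells. However, the defect depends on growth conditions, so we can lower m while the cells grow.

1. Prepare Winge agar with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. Streak each strain and incubate at 30°C for 24 hours.
3. Restreak onto fresh plates for 14 hours at 30°C.
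4. Collect directly from the agar, wash, and resuspend in PBS. Avoid broth subculture, and do not substitute liquid Winge, which can induce filaments.
5. Score a few hundred particles per strain by microscopy and calculate m. Expect similar values, from mostly single cells and budding pairs. A broth-grown mutant shows what clustering looks like. Do not skip this, as separation on these plates has only qualitative support.
6. Stain, then gate singlets by area versus width in forward scatter followed by side scatter. Confirm similar singlet fractions. If clusters remain, measure individual cells by microscopy.

With m matched, it cancels from the ratio between strains. The value of f may itself depend on growth conditions, so state the medium and growth phase. A difference seen in broth could be real even if it is absent on plates.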